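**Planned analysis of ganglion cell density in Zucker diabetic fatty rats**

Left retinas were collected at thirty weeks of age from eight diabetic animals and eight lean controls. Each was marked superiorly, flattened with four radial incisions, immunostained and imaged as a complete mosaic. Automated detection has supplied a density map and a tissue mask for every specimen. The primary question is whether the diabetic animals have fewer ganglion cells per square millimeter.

The primary outcome will be density within the territory preserved in all sixteen retinas. Using individual outlines could conceal loss, because diabetic specimens may shed more of their cell-poor edge during dissection, which raises average density while reducing totals.

Maps and masks will be rearranged into thin rings around the optic disc, ordered by angle from superior, with incision gaps removed. We will align them at the disc, intersect all masks and average each map inside that intersection. Welch's t-test will compare these per-animal values, with whole-mount densities reported alongside. Conclusions will not extend to the excluded periphery.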